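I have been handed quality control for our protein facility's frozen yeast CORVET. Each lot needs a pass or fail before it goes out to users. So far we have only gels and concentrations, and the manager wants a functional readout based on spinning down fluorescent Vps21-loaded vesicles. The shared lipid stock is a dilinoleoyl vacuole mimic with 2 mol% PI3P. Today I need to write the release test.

A quick test with that stock could have me discarding perfectly active lots. CORVET tethers efficiently at roughly 10 mol% PI3P, so I will specify five times our usual amount and subtract eight percentage points from PC. I cannot economize by using only dilinoleoyl PC and PE, since extra PI3P is insufficient there. The soy PI, PS, PA, ergosterol and diacylglycerol all stay, as do the dilinoleoyl chains. The exact threshold is poorly established, so I will check a fresh preparation against buffer-only and Rab-free tubes before failing any lot.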